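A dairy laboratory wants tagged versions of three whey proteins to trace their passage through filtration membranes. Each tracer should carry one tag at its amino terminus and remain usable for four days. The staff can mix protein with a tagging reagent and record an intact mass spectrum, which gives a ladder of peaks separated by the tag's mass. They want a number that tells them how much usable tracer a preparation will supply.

Each rung of the ladder arises from all molecules with the same number of tags, wherever those tags sit. Call the intensities I₀, I₁, I₂ and so on. Assuming similar ionization, single-label yield is Y = I₁ / (I₀ + I₁ + I₂ + …).

Suppose, for illustration, that the terminus is occupied with probability a and another site independently with probability b. Then Y = a(1 − b) + b(1 − a), and the doubly tagged fraction is ab. Only a(1 − b) is usable. A persistent second rung implies that b exceeds zero, so the first rung can include misplaced tags. If terminal tags detach faster, the misplaced share grows. Choosing the tallest first rung can therefore select the wrong product.

Mechanism cannot set b to zero. Even 2-pyridinecarboxaldehydes (2-PCAs) can form lasting adducts away from the terminus and lysines, although the evidence is too sparse to say how often. Both probabilities and their decay rates depend jointly on protein and reagent, so every pair needs measuring.

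1. Check for a free terminus, and avoid 2-PCAs and triazolecarbaldehydes if residue two is proline.
2. React each protein at 50 µM with 100 equivalents of each candidate, including several 2-PCAs, a triazolecarbaldehyde and an oxazoline. Allow 23 hours at 37 °C in phosphate at pH 7.5.
3. Measure Y and, separately, the higher rungs before and after a 24-hour dialysis at 4 °C. Treat masses 18 Da above the dehydrated 2-PCA product as warnings.
4. Where higher rungs persist, locate the single tag by digestion and tandem mass spectrometry, or replace the reagent.
5. Follow the labeled fraction F for four days at storage and filtration temperatures, dialyzing to prevent reattachment. Loss is 1 − F(t)/F(0). For protein-rich whey, add a challenge with 1,000 equivalents of dipeptide.
6. Maximize, for each protein, day-four Y multiplied by its correctly placed share, and verify with the real tag. That product is the number required.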